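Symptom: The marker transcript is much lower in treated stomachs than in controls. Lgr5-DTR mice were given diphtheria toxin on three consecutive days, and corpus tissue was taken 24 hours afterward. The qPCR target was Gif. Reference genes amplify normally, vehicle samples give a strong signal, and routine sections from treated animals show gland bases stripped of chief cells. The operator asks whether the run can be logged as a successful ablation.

Yes, log it as successful. Transcript readings can mislead on this schedule when the target is Lgr5, which surviving gland and isthmus cells apparently upregulate enough to hide almost complete chief cell loss. That situation calls for counting cells stained for gastric intrinsic factor (GIF). Labs disagree about the effect, so check against such counts if you ever add Lgr5 primers.

Your assay measured Gif, which is expected to fall as chief cells disappear, and the sections confirm that they are missing. Report the normalized decrease relative to vehicle and continue.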